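A hurried reader, seeing an anatomy-guided filter beat ordinary smoothing of brain scans, would conclude that anatomy helped. Yet at the same nominal width, the guided filter averages fewer voxels. When the score punishes smoothing, gentleness alone can deliver the victory.

A similar reader might dismiss a gene-silencing RNA that barely dims a fluorescent reporter. But targets lying far from the fluorescent gene can understate silencing, possibly through altered RNA folding or continued translation. The mechanisms differ, but both comparisons let a background difference pass for merit.

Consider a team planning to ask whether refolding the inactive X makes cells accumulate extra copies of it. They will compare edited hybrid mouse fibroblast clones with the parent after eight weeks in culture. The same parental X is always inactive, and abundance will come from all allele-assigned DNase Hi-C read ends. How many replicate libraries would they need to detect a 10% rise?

The treatment here changes a property that the measurement may respond to directly. Such an error recurs in every replicate, so repetition only makes the wrong answer more convincing.

Folding probably does for this count what gentleness does for the filter. Hi-C reads come in pairs marking DNA segments that lay close together, and pairs from within one chromosome overrepresent the inactive X. Although few lines have been examined, the apparent inactive/active X ratio can be about a tenth higher in edited clones than in their parent, which is the entire effect being sought.

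The team should fix the estimate before choosing a sample size, because normalizing to the parent won't reliably remove that excess. They should retain only pairs joining different chromosomes, discard those joining the two Xs, identify each end's allele separately, and normalize to balanced autosomes. Pilot variation in that ratio should set the replicate number. Its sensitivity to small subpopulations is untested, so they should also schedule direct chromosome counts by fluorescent X painting.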